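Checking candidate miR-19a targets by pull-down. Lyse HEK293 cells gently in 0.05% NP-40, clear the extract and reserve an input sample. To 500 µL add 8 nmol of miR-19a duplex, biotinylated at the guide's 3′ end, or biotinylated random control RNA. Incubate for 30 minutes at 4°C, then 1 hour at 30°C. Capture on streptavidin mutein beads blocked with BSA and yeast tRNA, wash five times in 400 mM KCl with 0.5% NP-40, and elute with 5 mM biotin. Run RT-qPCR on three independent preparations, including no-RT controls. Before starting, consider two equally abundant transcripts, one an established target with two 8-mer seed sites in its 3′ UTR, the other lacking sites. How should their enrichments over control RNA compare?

Seed recognition depends on Argonaute, so the first question is whether a tagged duplex added after lysis will be loaded. A gentle extract retains Argonaute and its chaperones, the hour at 30°C allows loading, and the guide's 5′ end, which anchors it in the protein, is unmodified. The 3′ biotin may reduce efficiency, but loading would have to fail almost completely to erase the contrast. At 16 µM, the duplex is in vast excess, and only a tiny fraction needs to form complexes to outnumber the copies of a typical mRNA.

Two 8-mer sites give those complexes strong, specific binding. The transcript without sites has only nonspecific routes onto the beads, which blocking and high-salt washes suppress and the random RNA control shares. Normalise each eluate to input, then divide the miR-19a recovery by the control recovery.

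The established target should be clearly enriched, plausibly severalfold or more, while the transcript lacking sites should stay near a ratio of one.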